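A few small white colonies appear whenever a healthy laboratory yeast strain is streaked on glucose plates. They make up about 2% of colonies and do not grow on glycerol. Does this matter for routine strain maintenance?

No, this is normal. These are almost certainly petites, which arise spontaneously when cells lose some or all of their mitochondrial DNA, and 2% is ordinary for a laboratory strain. They cannot respire, so they grow slowly on glucose and not at all on glycerol.

For routine maintenance:

1. Pick normal-sized colonies. In an ade2 strain, choose red or pink ones, since petites stay pale.
2. Keep a master stock in 15 to 25% glycerol at −80 °C, and streak from it about monthly.
3. Patch new clones on YP with 3% glycerol before freezing them or studying respiration, and check for growth after two or three days at 30 °C.

If the proportion climbs well above its usual level, go back to the frozen stock.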